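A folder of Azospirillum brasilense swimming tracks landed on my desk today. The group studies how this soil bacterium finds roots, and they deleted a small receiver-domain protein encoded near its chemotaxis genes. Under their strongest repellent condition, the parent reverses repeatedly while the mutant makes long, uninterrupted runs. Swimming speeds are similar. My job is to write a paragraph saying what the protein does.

My first draft would say that it promotes signaling, but long runs do not establish that. Myxococcus cells lacking the FrzE receiver's inhibition reverse excessively with mild stimulation and almost stop with strong stimulation, apparently from an overloaded pathway. I do not know whether Azospirillum behaves this way, and I have only the condition where the two explanations look alike.

I will request a series from buffer to the parent's plateau, densest around half the plateau dose, with a kinase null alongside. I will plot it without assuming saturation and see whether the mutant crosses from above the parent to below.

Then I want the pathway turned partway down in the mutant, ideally by removing a dispensable amplifier. If reversals come back under strong repellent, I have evidence for a missing brake. A missing activator predicts no such recovery. Activating a receptor genetically, with no repellent present, would check for toxicity.

Each rate will be visually confirmed reversals divided by tracked time. For now, my paragraph will describe the phenotype and leave the protein's role open.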